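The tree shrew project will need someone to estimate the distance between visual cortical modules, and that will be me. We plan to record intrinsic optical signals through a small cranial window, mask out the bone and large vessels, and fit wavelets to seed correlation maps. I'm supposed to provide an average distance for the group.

These maps arise from correlating reflectance changes between pixels, then cutting the result to a mask. My fit therefore receives an outline along with the biology. In widefield calcium imaging of young ferrets, even a uniform region gives a convincing 0.9 mm. That number may not transfer to our setup, but it is reason to check.

I'll fill each shrew's mask with a constant, confirm that preprocessing preserves it, and run the same fit. I'll provide a distance only if the real maps contain repeating patches and differ from those controls in a paired test across animals.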